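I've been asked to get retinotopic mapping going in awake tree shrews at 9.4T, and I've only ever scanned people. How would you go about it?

I'd use the phase-encoded approach you know, but get maps under light sedation first, so you can debug imaging separately from behavior.

1. Work with your vet and a tree shrew lab on sedation, handling and MR-compatible headposts. Shrews startle easily. Keep cement thin and bubble-free, and the post away from V1.

2. After recovery, allow three to four weeks of rewarded mock scanning, building from minutes to an hour, with hearing protection.

3. Start with a roughly 2 cm surface coil and gradient-echo EPI at 0.4 to 0.5 mm, TE around 15 ms and TR 1 to 1.5 s. Shim locally and collect reversed phase-encoding images.

4. Stimulate one eye at a time with a wide display, since the eyes face sideways. Sweep a 10 to 20 degree checkerboard bar horizontally and vertically, with 30 to 40 s cycles in five-minute runs. Reverse directions to cancel hemodynamic delay.

5. Skip fixation training, but film the eye and reject periods of closure or large gaze shifts.

Before mapping, confirm that full-field flicker activates V1 and the very large superior colliculus. Then check that maps agree between odd and even runs.

If sweeps are too noisy, use blocks at four to six positions. For population receptive fields, estimate the hemodynamic response first, as the human default is probably too slow.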